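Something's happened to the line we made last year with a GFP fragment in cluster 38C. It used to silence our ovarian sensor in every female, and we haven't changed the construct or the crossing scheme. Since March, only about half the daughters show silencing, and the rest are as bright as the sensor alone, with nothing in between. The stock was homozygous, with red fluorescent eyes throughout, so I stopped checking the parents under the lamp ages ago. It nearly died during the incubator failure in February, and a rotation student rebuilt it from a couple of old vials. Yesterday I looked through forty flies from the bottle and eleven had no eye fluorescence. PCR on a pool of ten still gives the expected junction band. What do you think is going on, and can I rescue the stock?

The stock was almost certainly mixed with flies lacking the insertion during the rebuild, and you should be able to rescue it. With random mating, eleven negatives in forty implies that about half the chromosomes carry the insertion, matching your half-silenced daughters. Pooled PCR stays positive with even one carrier.

To confirm, PCR several nonfluorescent flies individually for the junction and empty site, and score sensor daughters for both eye fluorescence and silencing. I expect the bright ovaries to come from noncarriers.

To rebuild it:

- Cross about ten fluorescent virgins individually to second chromosome balancer males. Starting with females preserves maternally deposited piRNAs.
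- From each family, cross one fluorescent CyO virgin to balancer males again, isolating a single insertion chromosome.
- Intercross her fluorescent CyO offspring, then keep fluorescent, straight-winged progeny, confirming by PCR that the empty site is absent.
- Test about twenty sensor daughters per line and keep two or three lines that silence completely. Check the 38C junction too, since a contaminant could carry the same eye marker.

If nonfluorescent flies do carry the insertion, or carriers fail to silence, sequence the insert and rebuild from females whose daughters silence. An intact insert that came through a father may need a few maternal generations to recover.

Keep the old bottle until the new lines pass, and put a backup in another incubator.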